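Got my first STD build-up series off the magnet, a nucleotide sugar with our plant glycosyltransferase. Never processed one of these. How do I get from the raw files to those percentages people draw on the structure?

You measure each proton's STD at each saturation time, fit the initial slope, and scale the largest slope to 100%.

1. Separate the on- and off-resonance data if they are interleaved. Process both identically, with about 1 Hz line broadening and the same phasing and baseline correction.
2. Subtract on-resonance from off-resonance to get the difference spectrum.
3. Assign the ligand peaks and overlay the off-resonance spectrum with the free ligand's, recorded under the same conditions. Binding can broaden contact protons until their STD vanishes. If particular peaks broaden severely only with protein, skip the percentages and mark those protons as probable contacts, alongside those with clear STD.
4. Integrate the same regions in every difference and off-resonance spectrum, on a common scale. Skip peaks near water, and report overlapping protons as a group.
5. Divide each difference integral by its off-resonance integral, correcting for any difference in scan numbers.
6. Fit each proton to STD(t) = STDmax × (1 − exp(−ksat × t)), using Excel Solver, Prism or similar.
7. Multiply STDmax by ksat to get the initial slope, which reduces bias from differing relaxation rates.
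8. Divide each slope by the largest and multiply by 100. Higher percentages suggest closer contact with the protein.

Start with the longest saturation time, where peaks are easiest to see. If the fits are poor, normalize a single short time, around 1 second, and label the map as approximate.

Compare your first and last reference spectra too, because glycosyltransferases can hydrolyze their donor, and the released nucleotide may bind and distort the map.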